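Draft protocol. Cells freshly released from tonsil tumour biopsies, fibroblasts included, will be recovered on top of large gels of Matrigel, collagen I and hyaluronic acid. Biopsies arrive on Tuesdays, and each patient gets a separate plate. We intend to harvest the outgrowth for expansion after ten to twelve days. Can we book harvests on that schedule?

Comments. Contractile cells will spend many days on a fibrous support, which they can sometimes pull apart. That happens with dense spots on small assay gels, where fibroblasts contract added collagen, probably through integrins, in about five days. Those assays need pure Matrigel, with invasion driven by the medium.

Your cells, however, are undergoing initial recovery on top of large composite gels. This format supports two weeks of growth, and you need only the cells from it, so the schedule stands.

1. Cast the gels as drafted, including the collagen.
2. Seed on the surface and feed as usual.
3. Book each harvest for days ten to twelve.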